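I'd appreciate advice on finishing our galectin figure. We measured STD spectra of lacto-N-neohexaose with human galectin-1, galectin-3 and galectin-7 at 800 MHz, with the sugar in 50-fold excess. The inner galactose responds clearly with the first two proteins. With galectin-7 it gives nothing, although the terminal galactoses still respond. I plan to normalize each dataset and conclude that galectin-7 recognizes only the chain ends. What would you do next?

That completely silent inner galactose may be bound but exchange-broadened, even at 50-fold excess. Before normalizing, overlay each galectin's off-resonance spectrum with free sugar recorded under identical conditions, comparing every signal's width and height, including unfiltered data. If this residue broadens severely and selectively with galectin-7, drop that percentage map, which would exaggerate the ends. Report the residue as probably involved, with unmeasurable STD, alongside the terminal contacts. Only a sharp signal without STD supports "no contact detected." Check the exchange explanation by adding lactose, which should sharpen it.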